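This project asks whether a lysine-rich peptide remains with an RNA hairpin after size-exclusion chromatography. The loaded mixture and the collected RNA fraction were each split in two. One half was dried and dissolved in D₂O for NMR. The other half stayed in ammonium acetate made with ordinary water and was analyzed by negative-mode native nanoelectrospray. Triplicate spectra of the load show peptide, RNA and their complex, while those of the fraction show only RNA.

The spectra will be interpreted in the standard way. A missing peptide would need special treatment if the sprayed solution contained D₂O, which can suppress negative peptide ions, apparently through sodium adduction, while leaving RNA visible. Here, only the NMR halves received D₂O. The electrospray halves remained in H₂O, so no solvent comparison is required.

1. We will calibrate the mass scale and inspect a buffer blank for carryover. Load and fraction will be compared at the same RNA concentration, emitter size and source settings.

2. We will assign charge states and calculate each neutral mass as M = z × (m/z + 1.0073), where z is the magnitude of the negative charge. The complex must match the sum of its component masses.

3. Using the load as a guide, we will search each fraction spectrum for free peptide and complex, including their salt adducts. Detection will require a signal-to-noise ratio of at least three in every replicate.

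4. We will add known amounts of peptide to portions of the fraction. The lowest addition that consistently gives a free or bound peptide signal will define the detection limit in this matrix.

5. We will verify that the load still shows intact complex at the end of the session, confirming that the source has remained gentle and sensitive.

6. We will take any peptide-to-RNA ratio from quantitative NMR, dividing each resolved integral by its number of nonexchangeable protons. Ion intensities are unsuitable for this because the components ionize differently.

If these routine checks pass, we will report that the RNA fraction contains no peptide above the measured detection limit. That would mean the peptide did not detectably travel with the hairpin through the column, although the two may still bind reversibly in solution.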